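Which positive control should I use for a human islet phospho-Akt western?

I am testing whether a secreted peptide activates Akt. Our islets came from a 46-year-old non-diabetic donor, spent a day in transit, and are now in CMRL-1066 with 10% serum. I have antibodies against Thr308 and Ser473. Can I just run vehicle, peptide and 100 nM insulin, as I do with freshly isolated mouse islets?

A flat blot from those three lanes could lead you to dismiss a working peptide or blame sound antibodies. Despite a healthy donor history, human islets often arrive insensitive to insulin and IGF-1. One contributor is continuously active mTOR/S6K1, which suppresses IRS signaling, so raising the hormone dose may achieve little.

Use IGF-1 plus MSDC-0160 to ease that suppression during stimulation. Leave the islets in their current medium and add both for 90 minutes at 37°C, with IGF-1 at 100 ng/mL. Titrate the drug through 10, 20 and 50 µM, and include vehicle and single-agent lanes. Choose the smallest dose at which both phosphosites, corrected for total Akt, clearly exceed vehicle and IGF-1 alone. Phospho-S6 relative to total S6 should decline. If it does not, reconsider the dose.

Test your peptide with and without IGF-1 too, in case it acts by sensitizing the cells.

This rescue comes mainly from one group, and others' results vary. Check it yourself, ideally beside a short IGF-1 pulse after serum starvation.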